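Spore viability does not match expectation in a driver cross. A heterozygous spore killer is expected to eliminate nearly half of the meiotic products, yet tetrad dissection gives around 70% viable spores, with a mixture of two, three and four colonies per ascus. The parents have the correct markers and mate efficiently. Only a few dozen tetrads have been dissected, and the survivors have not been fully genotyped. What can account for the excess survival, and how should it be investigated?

Incomplete killing is the likeliest explanation, since many drivers spare some sensitive spores. If 40% of noncarriers escape, you get 70% viability, a mixture of two, three and four survivors, and about 71% driver transmission.

Next is a suppressor segregating in the cross, especially if the parents differ in background. With a fission yeast wtf driver, even supposedly isogenic parents can differ, because gene conversion can turn a paralogue into a matching antidote. An unlinked suppressor predicts about 75% viability, with two, three and four survivors in roughly a 1:4:1 ratio, which a few dozen tetrads cannot reliably distinguish from leaky killing. In hybrid crosses, also consider disomic spores, which survive by inheriting both alleles. If either parent is homothallic, selfing can add fully viable tetrads.

Start by genotyping the survivors you already have, for the driver and an unlinked marker. With killing, two-spore tetrads should contain two carriers, and additional survivors should be noncarriers. Both alleles in one colony suggest disomy, while four spores of one parental genotype indicate selfing, which heterothallic parents prevent. If carriers die equally often, you have general inviability without drive.

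Then cross several surviving noncarriers to the driver. Chance escapers should give the original result, whereas suppressor carriers should give higher viability if the driver parent also carries the suppressor. If only the other parent does, the result may barely change, so try an independent sensitive stock too. For a suspected wtf suppressor, Sanger sequence the closest paralogues in both parents, antidote-only ones first, and confirm by deleting the candidate or using verified stocks. Dissect about 100 tetrads alongside both homozygous controls, keeping medium and temperature constant, and pick asci without favouring healthy-looking ones, since that inflates survival.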